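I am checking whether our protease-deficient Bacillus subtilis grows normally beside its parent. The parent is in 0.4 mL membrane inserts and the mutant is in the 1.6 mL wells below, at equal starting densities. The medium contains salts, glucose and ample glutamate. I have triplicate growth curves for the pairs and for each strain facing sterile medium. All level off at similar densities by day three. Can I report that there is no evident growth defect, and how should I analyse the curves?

Yes, an ordinary growth comparison is appropriate, provided the rates agree as well as the plateaus.

Your layout would matter if an essential nutrient had to be released from protein. Mutants make up 1.6/(1.6 + 0.4), or 80%, of the starting cells. On protein, that many can drain enough digestion products across a membrane to stall both strains, whereas the reverse placement can support both. Your cells have glucose and glutamate, which they take up directly, so their growth does not depend on the protease.

Subtract the medium blank, fit the slope of log density against time during exponential growth, and record the plateau for each replicate. Compare the strains, then compare each paired culture with the same strain facing sterile medium in the same position. Report the differences with confidence intervals. You need no ratio series for this conclusion.

Limit the claim to this medium. Outcomes under enzyme-dependent growth vary between systems, so if you move to protein, check several ratios and substrate levels through to plateau.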